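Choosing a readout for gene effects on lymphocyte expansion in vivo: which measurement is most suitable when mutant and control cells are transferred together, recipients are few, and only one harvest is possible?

I'd use the ratio of mutant to control cells at harvest, divided by their ratio in the injected mix. Pairing within each recipient removes much of the variation between mice, but measures only relative fitness, since mutant cells competing for limited signals may suppress their partners.

- Mix congenically distinct cells 1:1, keeping both distinguishable from the host, and measure the actual input by flow.
- Harvest near the peak, usually day 7 or 8 for T cells in acute infection.
- Add counting beads for absolute numbers, and analyse log ratios with the mouse as the replicate.
- If you need to know which population changed, give half the recipients a matched control:control mix and compare each population's absolute numbers between groups.

The ratio reflects division, survival and migration together, so sample both spleen and lymph nodes. If division is your main question, CellTrace Violet around day 3 is better, but it only resolves about seven divisions. For later harvests, add a two hour EdU pulse.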